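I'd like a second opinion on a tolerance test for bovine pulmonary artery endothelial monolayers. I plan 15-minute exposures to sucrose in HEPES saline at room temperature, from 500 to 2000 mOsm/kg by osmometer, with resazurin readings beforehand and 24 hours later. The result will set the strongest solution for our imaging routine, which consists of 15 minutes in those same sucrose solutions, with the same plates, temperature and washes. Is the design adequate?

Yes, go ahead with the sucrose series. A single solute becomes a problem when its survival curve is converted into a general shrinkage limit and applied to other solutions, as in cryoprotectant design. Sucrose can harm endothelial monolayers more than NaCl of the same nominal osmolality, so that job calls for matched series and a limit both support. Results vary from lab to lab, and you would need to check the difference yourself before making such a transfer.

Your test, however, reproduces the very treatment you will use. Any harm from the sugar or its washes belongs in your answer, and a salt curve would not alter your choice.

Divide each well's later signal by its starting signal, and normalize to isotonic wells handled the same way. Plot the replicates against measured osmolality and choose a concentration comfortably below the first appreciable decline. Look over the monolayers for detachment, then confirm recovery after a real imaging session. Record the result as the tolerated sucrose exposure for this routine.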